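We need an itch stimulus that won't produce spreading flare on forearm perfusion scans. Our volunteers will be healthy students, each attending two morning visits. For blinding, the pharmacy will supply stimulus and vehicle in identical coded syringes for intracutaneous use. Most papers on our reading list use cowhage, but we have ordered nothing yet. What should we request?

Look at how those papers deliver their stimulus, because your blinding commits you to a needle. The same substance can excite different nerves when it enters the skin differently, so a side effect missing from the literature may appear in your hands.

Cowhage is usually applied as spicules, which dilate about 1 cm² of skin. From a syringe, its extract produces about 14 cm² of flare, probably because deeper mechano-insensitive C-fibres become exposed. You would lose your flare-negative scans, and the redness could reveal the code.

Cowhage suits your aim only on spicules, so request β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Keep the peptide that dilute, at which it causes at most slight local redness. Inject 50 µL, and pilot against vehicle and histamine, scanning at baseline, 1.5 and 3.5 minutes.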